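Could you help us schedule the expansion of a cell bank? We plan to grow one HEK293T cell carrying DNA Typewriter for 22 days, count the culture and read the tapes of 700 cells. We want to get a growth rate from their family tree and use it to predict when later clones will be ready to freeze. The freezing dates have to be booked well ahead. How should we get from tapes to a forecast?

Your forecast needs sound branching times. In HEK293T recordings, freezing a UPGMA topology and re-dating it with SciPhy more than doubles inferred growth, so you would book far too early. Have SciPhy infer topology and times together, with the origin at 22 days. Estimate the sampling fraction, since fixing it at the counted value lowers constant-rate growth. If computing is short, multiply every UPGMA branch by 22/root height and fit a birth-death-sampling model to those times. Check exp(22r), where r is births minus deaths per cell per day, against your count. Then book ln(target cells)/r days after seeding.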